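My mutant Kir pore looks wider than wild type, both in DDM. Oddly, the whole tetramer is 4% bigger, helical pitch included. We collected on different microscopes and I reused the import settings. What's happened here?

You almost certainly imported the mutant data with the wrong pixel size. A mutation can widen a pore, but it cannot stretch every alpha helix from a pitch of 5.4 Å to about 5.6 Å. Your assigned pixel size is probably 4% too large, so the true value is roughly the imported one divided by 1.04.

I would fix it in this order:

- Get the calibrated pixel size for each microscope at the magnification used, allowing for binning or super-resolution. Check voltage, spherical aberration and dose too, since those were also copied.
- Confirm the scale in ChimeraX by fitting a crystal structure of the cytoplasmic domain and varying the map's voxel size in 0.5% steps to maximize correlation. Do this for both maps, as wild type may be slightly off too. Avoid models refined against either map, because they inherit its error.
- Reimport with the correct values, redo CTF estimation, re-extract and refine. You can keep your picks and particle selection, but rescale or regenerate the reference, and repeat motion correction if dose or voltage was wrong. Editing the map header is fine for a quick look, but leaves CTF errors at high resolution.
- Refine the model again and recalculate the FSC, since the reported resolution also depends on pixel size.

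Good CTF fits in the original run don't rule this out, because the fitted defocus absorbs most of a pixel size error. If the facility's number matches what you entered, trust the crystal structure calibration and ask them to check theirs.

Then filter both maps to the same resolution, align the models on the selectivity filter and pore helices, and compare diagonal Cα distances at the bundle crossing and G loop alongside HOLE profiles. A 4% error adds 0.6 Å to a 15 Å distance, so local widening well beyond that may survive correction and be real.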